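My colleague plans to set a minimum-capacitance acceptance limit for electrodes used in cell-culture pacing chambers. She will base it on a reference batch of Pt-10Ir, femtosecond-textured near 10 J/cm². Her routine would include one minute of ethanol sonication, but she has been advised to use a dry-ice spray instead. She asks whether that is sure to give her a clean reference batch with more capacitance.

Yes, under these conditions CO₂ snow clears visible loose particles and retains more capacitance than sonication, with comparable short-term shape stability. Her usual bath would dislodge texture fragments up to about 10 µm long, leaving her limit based on damaged electrodes that look fine. Snow dislodges some too, but only up to about 4 µm. How it performs over months of pacing would need separate testing.

She should texture segment by segment, spray each on completion at about 30° to the stage, and use that procedure for both reference and production batches.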